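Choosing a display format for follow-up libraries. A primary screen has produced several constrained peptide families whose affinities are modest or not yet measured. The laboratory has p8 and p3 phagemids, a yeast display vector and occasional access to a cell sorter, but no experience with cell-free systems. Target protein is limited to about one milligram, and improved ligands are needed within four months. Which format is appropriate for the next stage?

Use the p3 phagemid for parents that give a signal on it. Its largely monovalent display discriminates by affinity, and it needs neither sorter time nor new methods.

Rank the families by competition phage ELISA, then soft-randomize the best three or four, keeping the constraint fixed and about 50% parent at each other position. Aim for 10^9 transformants and pan families separately for three or four rounds, lowering biotinylated target from about 500 nM to 10 nM. This should take six to eight weeks and a few hundred micrograms, leaving time and protein to test synthetic peptides.

Check each parent on p3 first. If one gives under twice background, as micromolar binders often do, mature it on p8, where avidity rescues weak binders, randomizing any untouched loops, and then transfer it. If all hits are weak, include any clone that enriched early and dominated, even if ELISA-negative. It may mature well, but check that its recovery depends on target. Yeast is better for finely ranking submicromolar variants, provided you can book several consecutive weekly sorts.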